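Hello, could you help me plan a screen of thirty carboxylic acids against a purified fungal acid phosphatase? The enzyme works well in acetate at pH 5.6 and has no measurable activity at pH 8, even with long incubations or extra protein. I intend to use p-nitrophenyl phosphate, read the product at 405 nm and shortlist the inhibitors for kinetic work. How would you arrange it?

Screen in your acetate buffer at pH 5.6. I would add pH 8 for an enzyme that functions there, because cyclic AMP stimulates the bacterial phosphatase Hel in acid while inhibiting it at pH 8. Yours has no alkaline rate to inhibit, even with more time or protein, so those wells would tell you nothing.

Include compound-free controls and enzyme-free blanks, stop timed samples in NaOH, and divide each blank-corrected linear rate by the control rate. Take the compounds that reproducibly slow the reaction into your kinetic work.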